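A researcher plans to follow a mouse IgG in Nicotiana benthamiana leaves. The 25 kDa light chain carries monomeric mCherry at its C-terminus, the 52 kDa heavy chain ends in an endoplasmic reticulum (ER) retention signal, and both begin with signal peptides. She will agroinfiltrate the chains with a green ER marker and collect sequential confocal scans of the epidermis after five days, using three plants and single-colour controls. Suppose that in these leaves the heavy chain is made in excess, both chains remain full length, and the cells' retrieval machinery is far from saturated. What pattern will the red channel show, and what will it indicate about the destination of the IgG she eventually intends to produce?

The fluorophore and retention signal are on different chains, so red retention depends on assembly. Could mCherry disrupt that? It roughly doubles the light chain's mass, but it is monomeric and sits at the C-terminus, where fusions are generally tolerated, leaving the heavy chain's signal free. Rerouting is therefore unlikely. Excess heavy chain should capture nearly all the light chain, nothing is being cleaved, and retrieval has spare capacity.

The red channel should show a cortical network and nuclear envelope coinciding with the green marker, with little or no apoplastic or vacuolar signal. This indicates that the untagged IgG, bearing the same retention signal, should also accumulate in the ER.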